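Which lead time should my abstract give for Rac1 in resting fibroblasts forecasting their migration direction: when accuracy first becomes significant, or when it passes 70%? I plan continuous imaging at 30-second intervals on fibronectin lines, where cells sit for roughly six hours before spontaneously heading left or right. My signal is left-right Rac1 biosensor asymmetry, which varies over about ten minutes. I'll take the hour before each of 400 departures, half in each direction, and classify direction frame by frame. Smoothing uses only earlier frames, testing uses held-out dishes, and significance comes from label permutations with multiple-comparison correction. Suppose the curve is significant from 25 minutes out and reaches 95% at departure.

My smoothing cannot borrow from the future, held-out dishes prevent the classifier from memorizing dish quirks, and corrected permutations cover the many frames tested. With 400 balanced departures, I would believe that the asymmetry at minus 25 minutes carries information about direction. If the abstract still turned out to be wrong, the likeliest weakness would be what I called time zero.

Departure presumably means that displacement or speed crosses some threshold. A fibroblast can extend a lamellipodium for many minutes before its body moves, and that protrusion is rich in active Rac1. I could therefore be classifying cells that have already begun leaving, which would also explain 95% accuracy at departure. That is a risk, but even a perfect onset marker leaves a deeper problem: I have selected every frame by knowing when the cell will leave.

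The asymmetry varies over about ten minutes, so a six-hour rest contains dozens of fluctuations. My window keeps only the last few and aligns the successful one across cells. Equally strong asymmetries might arise and reverse all afternoon without anything happening. Someone watching a resting cell could not know which one was 25 minutes from departure. Indeed, if cells simply follow whichever side is ahead when something else triggers movement, the signal's own persistence would produce a rising curve, plausibly detectable two or three correlation times out with this sample size. All my controls would pass without any early commitment.

Neither threshold fixes that. First significance depends on sample size, while 70% is an arbitrary point on the same retrospectively aligned curve. Fortunately, continuous imaging already supplies the missing hours.

I will give neither number as a forecasting lead time. Instead, I will run the predictor forward through the entire resting records of held-out dishes, with an alarm rule fixed on training dishes, counting left departures, right departures and no departure within a set horizon. If alarms reliably precede correctly directed movement, I will report their lead time and false alarm rate. Otherwise, I will say that Rac1 asymmetry correlates with direction shortly before departure.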